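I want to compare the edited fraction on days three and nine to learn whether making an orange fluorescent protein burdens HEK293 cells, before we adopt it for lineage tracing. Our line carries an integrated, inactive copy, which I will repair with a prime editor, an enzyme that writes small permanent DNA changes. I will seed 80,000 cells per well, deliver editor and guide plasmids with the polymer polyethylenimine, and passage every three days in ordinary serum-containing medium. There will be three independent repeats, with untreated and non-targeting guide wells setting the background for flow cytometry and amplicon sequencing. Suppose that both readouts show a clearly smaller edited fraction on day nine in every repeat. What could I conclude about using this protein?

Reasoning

A falling edited fraction means that edited cells are contributing less to the population, provided the measurement is sound. Reporter silencing could reduce fluorescence, but it would leave the repaired DNA detectable by sequencing, so agreement between the readouts argues against it. The edit is permanent and inherited, so it does not dilute away with the plasmids. Random sampling at passage is also an unlikely cause, because transferring thousands of cells produces little drift and would not consistently favor one direction.

What remains is whether the protein is the only thing distinguishing edited from unedited cells. Editing occurs preferentially in cells that took up the most polyethylenimine and plasmid and made the most editor. Those cells also bear the most membrane damage, expression load and DNA nicking, while the unedited population is enriched for cells that received little or nothing. With a doubling time near one day, losing just one division between days three and nine halves the ratio of edited to unedited cells. An edited fraction of 20 percent would become about 11 percent even if the orange protein were harmless. Both readouts would record that fall, and every repeat would reproduce it.

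The planned controls cannot separate these explanations. Untreated wells have no delivery stress, and non-targeting wells experience the stress but contain no edit by which to follow the affected cells. Both establish only the measurement background.

The decline would therefore not show that the protein burdens cells, and would justify neither rejecting nor adopting it for lineage tracing. That ambiguity is certain, and a misleading decline from transfection is a substantial risk. Add a parallel arm with identical delivery that installs a neutral edit in the same reporter at similar efficiency while leaving it inactive, and follow both arms by sequencing. Only a reproducibly steeper loss of the repairing edit would point to a cost of making the orange protein.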